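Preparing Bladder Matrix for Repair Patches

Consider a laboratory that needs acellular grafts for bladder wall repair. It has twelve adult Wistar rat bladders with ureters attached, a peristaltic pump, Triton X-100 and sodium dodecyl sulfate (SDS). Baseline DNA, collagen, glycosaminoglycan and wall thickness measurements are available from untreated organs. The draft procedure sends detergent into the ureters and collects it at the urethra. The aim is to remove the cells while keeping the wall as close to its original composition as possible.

A hasty run of this procedure would yield a thin, DNA-rich scaffold, and the detergents would probably take the blame. The fault lies in the outlet. A bladder drained through its urethra distends, and although distension looks like an aid to penetration, it leaves two to three times as much DNA as free drainage. Expect it also to remove half or more of the collagen and glycosaminoglycans, which an open bladder largely retains. Pressure may damage the matrix while stagnant fluid lets DNA settle back, but this explanation is untested.

The procedure should therefore keep the organ from filling.

1. Hold the bladders at −80°C for at least 24 hours, then thaw them at room temperature.
2. **Remove the apex.** This cut provides the outlet and matters most to the result.
3. Join each ureter to the pump with a 26-gauge needle and start the flow at 3 ml/min.
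4. Confirm that liquid crosses the lumen and leaves without backpressure. Whenever it pools or the wall bulges, unblock or extend the opening.
5. Deliver 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours. Finish with a 24-hour deionized water rinse.
6. Repeat the baseline measurements and stain with DAPI. Look for near-native matrix and thickness with no nuclear material. If nuclei persist in a thin wall, inspect the drainage before prolonging SDS.
7. Test an extract for cytotoxicity before seeding.

The accepted DNA limit of 50 ng/mg refers to dry tissue, so measure water content and calculate dry-weight content as wet-weight content / (1 − water fraction). At 80% water, the wet value must be multiplied by five. Even a well-drained scaffold may therefore need nuclease treatment.

Support for this procedure is confined to rat bladders at one flow rate. It supplies no settings for larger bladders, does not apply to vascular perfusion, and does not exclude controlled low-pressure or cyclic filling. Work requiring a closed organ needs another validated route of free drainage.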